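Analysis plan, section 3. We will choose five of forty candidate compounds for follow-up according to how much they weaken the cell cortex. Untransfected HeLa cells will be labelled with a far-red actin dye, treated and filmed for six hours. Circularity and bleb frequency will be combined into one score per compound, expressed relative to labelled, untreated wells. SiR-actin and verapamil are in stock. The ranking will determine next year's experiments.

Label all wells with 0.5–1 µM SiR-XActin two hours before imaging, without verapamil or washing. This distinct, weaker-binding probe labels evenly and disturbs actin less. SiR-actin stabilises filaments and can cause blebs and aggregates even at 100 nM for six hours, while adding verapamil can bring blebbing within an hour. Normalising to labelled wells cannot rescue the ranking, because compounds may interact with that damage. Since the evidence comes from the probe's developers, we will first compare labelled and solvent-only cells in transmitted light over the full eight hours.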